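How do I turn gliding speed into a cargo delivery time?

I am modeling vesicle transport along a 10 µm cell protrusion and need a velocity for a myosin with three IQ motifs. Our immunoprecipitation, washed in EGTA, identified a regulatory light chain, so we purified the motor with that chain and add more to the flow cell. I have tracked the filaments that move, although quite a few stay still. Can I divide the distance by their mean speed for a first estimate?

Check that speed first, because missing light chains could inflate your delivery time severalfold. EGTA washes preserve tight binders but can remove calmodulin, even if most sites need it. Repeat the immunoprecipitation in 1 mM calcium alongside 1 mM EGTA. Regardless of the outcome, measure gliding in EGTA across 0–10 µM calmodulin, with and without extra regulatory chain, which may compete and slow movement. If calmodulin rescues and extra regulatory chain inhibits, coexpress the latter and supplement only with saturating calmodulin. Divide distance by that plateau speed for your rough estimate.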